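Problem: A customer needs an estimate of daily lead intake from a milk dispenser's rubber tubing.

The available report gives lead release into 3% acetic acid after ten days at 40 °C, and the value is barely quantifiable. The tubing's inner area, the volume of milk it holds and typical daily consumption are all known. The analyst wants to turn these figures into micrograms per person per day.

Remedy: Obtain a 50% ethanol result before calculating. Some elastomers release over a hundred times more lead into this dairy simulant than into acid, so the intake could be badly understated. Others release more into acid, and no conversion factor exists.

Expose fresh tubing to 50% ethanol under matching conditions and take the higher lead concentration. Multiply it by (area/volume in use) ÷ (area/volume in the test), then by the litres of that milk consumed daily. Ethanol's likeness to milk is uncertain here, so check a worrying estimate in milk itself.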